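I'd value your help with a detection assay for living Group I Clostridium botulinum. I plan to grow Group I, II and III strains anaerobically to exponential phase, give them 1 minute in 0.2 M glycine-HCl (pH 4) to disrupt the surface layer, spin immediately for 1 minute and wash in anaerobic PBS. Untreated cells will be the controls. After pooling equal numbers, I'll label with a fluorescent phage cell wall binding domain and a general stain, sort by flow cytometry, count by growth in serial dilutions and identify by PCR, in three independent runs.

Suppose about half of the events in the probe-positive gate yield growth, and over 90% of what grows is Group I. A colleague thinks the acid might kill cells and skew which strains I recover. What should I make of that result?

For the acid to create that result, it would have to kill Groups II and III far more readily than Group I. Starting with a third of the pool in each group, a nonselective probe would need roughly an 18-fold survival advantage for Group I to reach 90%. A couple of minutes at pH 4, including the spin, is a mild exposure and very unlikely to do that. Your untreated cells would also reveal any large loss of viability.

The recovery itself is another argument. About 45% or more of all gated events grew as Group I, which already exceeds the roughly 33% you put in. Killing the other groups without removing their cells could not produce that figure.

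Getting growth from half the events is reasonable for strict anaerobes that have been washed, stained and passed through a sorter, although the events that don't grow remain unidentified.

If the three runs agree, I would conclude that the probe enriches living Group I cells from this mixture, and that they make up over 90% of the culturable cells recovered. The acid step can stay as planned.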